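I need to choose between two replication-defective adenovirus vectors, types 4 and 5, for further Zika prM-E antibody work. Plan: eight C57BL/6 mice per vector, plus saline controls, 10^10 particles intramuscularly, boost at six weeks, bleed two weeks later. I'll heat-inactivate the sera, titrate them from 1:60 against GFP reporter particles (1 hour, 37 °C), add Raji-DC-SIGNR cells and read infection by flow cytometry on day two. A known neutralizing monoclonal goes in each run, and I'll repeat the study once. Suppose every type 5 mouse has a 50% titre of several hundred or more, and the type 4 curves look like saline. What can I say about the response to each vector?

The obvious reading is that type 5 induces a consistent Zika-neutralizing response, while type 4 induces none detectable at 1:60, provided the monoclonal works and the repeat agrees.

Could the assay be hiding a type 4 response? A flavivirus particle is neutralized only once enough antibodies are bound, so scarce antibodies, or ones directed at poorly exposed epitopes, could leave a flat curve. Type 4 mice might therefore have binding antibodies or neutralizing titres below 60. This would matter if I claimed that the vector induces no antibody at all, which would need a binding assay such as an ELISA.

To reverse my choice, though, the assay would have to miss a type 4 neutralizing response as strong as the type 5 one. Both sets of sera face the same particles, cells and occupancy threshold, and both vectors encode the same antigen. Antibody too scarce or weak to affect infection at 1:60 is a poorer neutralizing response. With every type 5 titre at several hundred or more, the gap is roughly fivefold at minimum, and probably larger because the type 4 curves show no inhibition even at the first dilution.

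The straightforward reading holds. I'll report the type 5 geometric mean titre with its confidence interval, record type 4 as below 60 at this dose and schedule, and take type 5 forward for the antibody work.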